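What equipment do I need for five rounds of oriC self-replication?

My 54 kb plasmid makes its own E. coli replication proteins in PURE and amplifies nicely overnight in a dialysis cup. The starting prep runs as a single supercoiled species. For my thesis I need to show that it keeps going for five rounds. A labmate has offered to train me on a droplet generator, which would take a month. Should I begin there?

Try your cups with dextran first. The argument for droplets is that small circles replicate faster while using everyone's proteins. That explains why they win once present, but says nothing about how soon they appear. The likely source is broken and religated plasmid, and crowding seems to reduce their formation.

Use dextran 200,000 at 80 mg/ml inside and outside the cup, in all five rounds. Keep your ter/Tus system and accessory nucleases, although those alone won't prevent small circles. Begin at 50 pM and shake for nine hours at 37°C.

To measure a round, dilute a sample fivefold into replication buffer containing supercoiling and repair enzymes plus RNase A. Give it 15 minutes at 37°C, then run 0.5% agarose beside known amounts. Some linear DNA and signal in the well are normal. If the intact supercoiled band rose N-fold, passage the unpurified mixture at 1:N and record log2(N) doublings.

The evidence is narrow, so include cups without dextran for three or more rounds and sequence your final DNA. Save the training for a much longer experiment.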